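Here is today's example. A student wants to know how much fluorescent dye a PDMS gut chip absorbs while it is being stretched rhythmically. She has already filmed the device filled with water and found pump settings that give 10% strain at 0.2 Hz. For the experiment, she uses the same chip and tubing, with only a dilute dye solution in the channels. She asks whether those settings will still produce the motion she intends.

They will, and I want you to see why. When would we distrust a calibration made on a bare chip? We would distrust its timing if we had since grown a thick, mature epithelium on the membrane. Such a layer can be too soft to change a steady stretch and still slow the return appreciably. We would then time the recoil with and without cells. Some laboratories see that difference more clearly than others, so you would have to test your own system.

Now, what is in her channels? She has water with a little dye. There is no tissue to supply extra damping, and the liquid's viscosity is practically unchanged. The PDMS response and the delay in the air lines were both present when she calibrated, at the very frequency she intends to use.

So she keeps her settings. She confirms the amplitude with a short video, dividing the change in membrane width by its resting width. Then she perfuses the dye and estimates uptake by integrating flow rate times the difference between inlet and outlet concentrations, allowing for dye still in the channels and lost to tubing.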